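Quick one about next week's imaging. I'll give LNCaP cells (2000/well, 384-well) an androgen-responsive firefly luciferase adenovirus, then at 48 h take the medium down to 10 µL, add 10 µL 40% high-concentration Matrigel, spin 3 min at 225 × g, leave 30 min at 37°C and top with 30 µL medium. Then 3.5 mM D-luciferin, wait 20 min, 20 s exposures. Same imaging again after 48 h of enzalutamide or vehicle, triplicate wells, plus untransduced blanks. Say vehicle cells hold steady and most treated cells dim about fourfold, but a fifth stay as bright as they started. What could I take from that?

Each cell's light depends on how much luciferase it holds and on its supply of luciferin, ATP and oxygen, so I'd first ask whether the overlay could create your pattern. It is a dilute, watery gel roughly 2 mm deep, which a small molecule crosses readily, although 20 minutes may not give full equilibration. With 3.5 mM luciferin, even partial equilibration supplies plenty for imaging. To fake your result, delivery would have to change about fourfold between sessions for some cells and only in treated wells. Steady vehicle cells argue strongly against that. Enzalutamide has two days to diffuse, so sheltered pockets are also unlikely.

Next, what would you see if every cell responded equally? Differences in viral copy number would give different starting brightnesses, but those cancel against each cell's own baseline. Ordinary firefly luciferase turns over within hours, so leftover enzyme shouldn't hold a fifth of the cells at full brightness. Cells could look unchanged if they saturated the camera or were already at the reporter's androgen-independent floor, which untransduced blanks don't define. That would put them at the extremes of starting brightness, so it is easy to check in your images. Division into two unresolved daughters wouldn't readily cancel a fourfold fall either.

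Provided those cells span ordinary starting brightnesses, you can take this as real heterogeneity in the response: enzalutamide suppresses androgen-responsive reporter activity by about 75% in most transduced, tracked cells, while about 20% maintain it at this dose over 48 hours. They are reasonable candidates for a less sensitive subpopulation. Showing that they survive or proliferate on the drug, or that the trait is stable and heritable, would take longer follow-up.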